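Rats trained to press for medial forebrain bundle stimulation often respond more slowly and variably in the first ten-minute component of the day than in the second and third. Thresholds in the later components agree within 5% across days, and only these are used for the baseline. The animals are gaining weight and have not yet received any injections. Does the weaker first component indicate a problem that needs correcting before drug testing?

No, this is a normal warm-up effect, and you can go ahead with drug testing. The first component of an ICSS session is commonly slower and more variable, which is why standard protocols discard it. Later thresholds that agree within 5% across days, in rats that are gaining weight, make a good baseline.

Keep running that first component, including on test days, because removing it would probably just shift the warm-up into the next one. I wouldn't raise the current to improve it either, since that would move the curves you have already stabilized. Write the exclusion into your analysis plan and apply it to every rat.

On test days, run the usual three components, average the second and third, then inject and start the test components after your pretreatment interval. Express threshold and maximal rate relative to that same-day baseline.

Since these rats have never been injected, give them two or three saline sessions first with exactly the timing you plan to use. That habituates them to the injection and shows whether the break brings back any warm-up, which could otherwise look like an early drug effect. You would only need to investigate if the later components began to drift or a rat's responding dropped abruptly.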